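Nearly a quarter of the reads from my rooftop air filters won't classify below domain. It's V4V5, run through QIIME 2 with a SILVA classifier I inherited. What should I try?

My first suspects are fungal or plant sequences that your classifier doesn't recognize. Air filters collect spores and pollen, and V4V5 primers can amplify both organelle and 18S genes.

1. BLAST the 20 most abundant unclassified ASVs against NCBI's nucleotide database, and check their lengths. With 515F/926R, trimmed bacterial reads are about 370 to 375 bases. The longer 18S products rarely merge, so in merged data mitochondria are likelier.

2. If the hits are eukaryotic or organellar, remove those ASVs and report the fraction lost. Check your remaining depth before rarefying.

3. If they are ordinary bacteria, replace the classifier, which may have been trained on V4 alone. Its provenance in QIIME 2 View should tell you. Use a full-length SILVA classifier compatible with your release, or train one for your primers with RESCRIPt, retaining eukaryotes and organelles.

4. If good bacterial sequences still fail, try classify-consensus-vsearch, which searches both strands. Success there suggests mixed read orientation, which you should correct before denoising again.

5. If they are short or match nothing, rerun cutadapt with untrimmed reads discarded, and filter by length. Compare with your blanks too, since weak air samples readily produce PCR artefacts.

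Keep any remaining ASVs that have the right length, align as 16S and are absent from blanks, and report them as unclassified.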